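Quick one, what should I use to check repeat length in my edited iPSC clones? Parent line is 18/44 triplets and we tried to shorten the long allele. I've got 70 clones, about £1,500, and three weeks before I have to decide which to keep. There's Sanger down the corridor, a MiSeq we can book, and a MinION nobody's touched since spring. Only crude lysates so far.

Use fluorescent PCR with fragment analysis on the Sanger machine, if they'll run it, or post the plate to a provider. It resolves single triplets, works from crude lysates, and should cost a few hundred pounds for all 70.

Order a FAM-labelled primer today, with the pair at least 100 bp outside the cut sites. Use 1 µl of lysate diluted 1:10, about 30 cycles, and 1 M betaine if the repeat is GC-rich. Try the parent and a few clones first, then run everything with a LIZ 500 or 600 standard, using the parent's 18 and 44 peaks as your ruler.

Be wary of clones showing only 18. They could be 18/18, but a large deletion or loss of heterozygosity looks identical, so check them with a longer PCR, copy-number qPCR and a nearby heterozygous SNP. Three alleles usually means a mixed clone.

In week two, make clean DNA from the best six to ten and Sanger sequence each allele, gel-purified or cloned, because flanking indels can mimic repeat changes. Freeze backups meanwhile, and karyotype the keepers.

The MiSeq is better if you need sequence from every clone, but a run would take much of your budget. I'd only wake the MinION for long amplicons from the finalists, after checking its flow cell. Nanopore repeat counts can be off even at high depth, so include the parent, use one basecalling model and check against your fragment sizes.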